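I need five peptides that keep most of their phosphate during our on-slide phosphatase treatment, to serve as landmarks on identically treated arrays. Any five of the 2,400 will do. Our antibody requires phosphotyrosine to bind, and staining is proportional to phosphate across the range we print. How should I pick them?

Most people would worry that saturated staining conceals losses, but your proportional response excludes that.

A subtler issue is that comparing enzyme with buffer mixes the effects of its presence with those of its chemistry. Gene editors see this when a targeted DNA-nicking enzyme lowers reporter protein without writing an edit. On arrays, bound phosphatase could obstruct the antibody, so naming substrates takes an inactive mutant, a bound-protein check and product measurements.

That error requires drawing conclusions from dim spots, however, and you will choose bright ones. Masking might cost you a usable candidate, but cannot make a dephosphorylated peptide stain. Simply compare treated slides with buffer slides, and take five strongly stained peptides whose signal ratios are closest to one.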